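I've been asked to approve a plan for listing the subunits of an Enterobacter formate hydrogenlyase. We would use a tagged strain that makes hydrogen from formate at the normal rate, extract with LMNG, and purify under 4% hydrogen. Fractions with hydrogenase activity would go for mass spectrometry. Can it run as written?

I'd ordinarily fear that the tag disrupts assembly, but normal hydrogen production answers that.

What bothers me is taking an inventory after separation, with only the core checked. Processing can remove vulnerable parts and spare the benchmark. When protease is used to identify bacterial surface proteins, leaky cells lose internal ones too, while an anchored control survives, possibly through being sheltered.

My benchmark is hydrogenase activity, so I could unknowingly omit the formate dehydrogenase from the list.

In E. coli, purification under hydrogen does just that, preserving activity while losing nearly all FdhF. Air keeps some attached despite harming the [NiFe] site. With the mechanism unproven, I can only suspect the same here. I'll split one batch between the two atmospheres, keep lysis and buffers identical, and compare dehydrogenase per tagged subunit. If air wins, we'll make the inventory from aerobic material.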